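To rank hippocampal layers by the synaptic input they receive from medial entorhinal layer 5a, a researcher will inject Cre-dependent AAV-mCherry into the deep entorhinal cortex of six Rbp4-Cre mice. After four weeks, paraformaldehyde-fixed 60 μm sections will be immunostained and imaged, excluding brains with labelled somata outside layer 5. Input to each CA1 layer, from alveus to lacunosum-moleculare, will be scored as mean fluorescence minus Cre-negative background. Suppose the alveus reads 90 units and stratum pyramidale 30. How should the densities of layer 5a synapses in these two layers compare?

The signal begins as mCherry made in Cre-expressing somata. Excluding brains with labelled cells outside layer 5 helps establish its source, but does not control where the protein goes next. Being soluble, it fills axon shafts, branches and boutons alike. Fixation retains it in all of these, and the antibody detects it in all of them. Subtracting Cre-negative background removes autofluorescence and nonspecific staining while leaving every labelled shaft in the score. The final number therefore approximates labelled axonal material per unit tissue.

That would still rank synapses if both layers had similar numbers of synapses per unit of fluorescence. The ranking reverses if the alveus has less than a third as many per unit as stratum pyramidale, and the anatomy makes a much larger disparity likely. The alveus is white matter, a route by which entorhinal axons travel along CA1, and it contains few dendrites to contact. Axons heading for other layers or more distant parts of the hippocampus all contribute to its brightness. Stratum pyramidale contains pyramidal somata, proximal dendrites and interneurons, so branches entering it have many more potential partners. As a rough illustration, if boutons supplied 2% of the alveus signal and 30% of the pyramidale signal, the synaptic portions would be about 2 and 9 units.

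The readings therefore do not show three times the synaptic density in the alveus. Its 90 units most likely represent passing fibres, and stratum pyramidale probably has the higher synapse density, although these measurements cannot give the ratio. Ranking the layers calls for a Cre-dependent presynaptic marker, such as tagged synaptophysin, alongside the axon fill. Puncta should be counted per unit volume, ideally requiring apposition to a postsynaptic marker so that transport packets are excluded. The present values should be reported as axonal labelling.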